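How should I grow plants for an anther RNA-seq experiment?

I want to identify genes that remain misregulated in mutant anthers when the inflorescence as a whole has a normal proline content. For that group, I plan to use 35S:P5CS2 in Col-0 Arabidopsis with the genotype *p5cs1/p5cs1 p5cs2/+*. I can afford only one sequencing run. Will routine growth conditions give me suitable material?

Best answer: Those plants have little inflorescence proline under routine watering, even with 35S driving the gene. Your supposedly restored group would still be deficient, and you would misread the gene list.

Keep the lines and irrigate with 100 mM NaCl twice a week from when flowering begins until your last harvest. Floral proline then roughly matches unstressed wild type, although the pollen is neither rescued nor evidently made worse. Salt also changes gene expression, so treat wild-type and untransformed mutant plants alongside, and sequence anthers from all three treated groups.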